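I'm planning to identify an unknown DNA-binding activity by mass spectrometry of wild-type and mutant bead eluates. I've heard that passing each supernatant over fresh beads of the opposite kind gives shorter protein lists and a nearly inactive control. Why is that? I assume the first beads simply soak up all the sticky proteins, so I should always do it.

Wild-type beads take much of a factor out of solution, whereas mutant beads leave most behind. That explains the quiet control: little factor reaches it, so subtraction is less likely to erase your answer.

The shorter lists are harder to attribute. Removal of sticky proteins is plausible, but so is an effect of loading richer material onto fewer beads, which would require no transfer.

Try both rounds on a small scale with equal bead volumes, and compare all four eluates by gel shift and silver stain. Keep the second round only if it cuts background or control activity while sparing most wild-type activity.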